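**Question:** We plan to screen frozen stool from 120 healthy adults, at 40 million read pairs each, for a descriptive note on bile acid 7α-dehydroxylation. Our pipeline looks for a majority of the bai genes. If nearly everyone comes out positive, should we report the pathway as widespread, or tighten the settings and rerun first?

**Best answer:** A marker rule that accepts almost everybody could be responding to something besides its target. To make a rare trait look common, though, it needs many samples that lack the trait and still carry the markers.

Short bowel stool offers just that. There, baiA, baiB, baiCD, baiF and baiH can all appear with almost no secondary bile acids, probably through related genes in other bacteria, so calls should rest on baiE, searched against diverse references.

Your donors are healthy adults, most of whom really do carry the pathway. Near-universal detection is the expected result, and no reason to retune. Keep your settings and report the pathway as widespread.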